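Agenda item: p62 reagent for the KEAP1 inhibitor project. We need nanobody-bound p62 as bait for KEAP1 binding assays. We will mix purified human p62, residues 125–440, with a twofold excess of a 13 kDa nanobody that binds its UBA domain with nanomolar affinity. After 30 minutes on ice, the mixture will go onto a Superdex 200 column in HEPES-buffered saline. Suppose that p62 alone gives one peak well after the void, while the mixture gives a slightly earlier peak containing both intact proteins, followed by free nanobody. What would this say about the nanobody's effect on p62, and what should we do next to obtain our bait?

An earlier peak containing both proteins is what you would expect from adding a small binder, but it is worth checking what else could produce it. Chance coelution is implausible, because a 13 kDa nanobody runs well behind this p62 fragment and you see the free excess separately. Aggregation should give a much larger shift or material in the void. Proteolysis is answered by both proteins being intact.

A change in assembly deserves more thought. Full-length p62 forms polymers through its PB1 domain, but your construct starts beyond that domain, and its elution well after the void gives no sign of large assemblies for the nanobody to break up. The UBA domain can dimerise, and a nanobody could alter that equilibrium. Losing the dimer would tend to delay elution, whereas simply adding nanobody would advance it, as you suppose. Because much of this fragment is disordered, its elution position cannot establish stoichiometry or exclude a subtle change in shape. Still, nothing here calls for that explanation, and you do not need an exact mass to collect the complex.

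Could the peak be largely unbound p62, or unusable as bait? With nanomolar affinity and a twofold excess, binding should be close to saturation at ordinary preparative concentrations, and the leftover nanobody and shifted peak fit that. KEAP1 recognises the motif around residues 349–354, which your construct retains and which lies outside the UBA domain, separated from it by flexible sequence. There is therefore no particular reason to expect the nanobody to cover the site.

I would read this, with good confidence, as straightforward formation of a soluble p62–nanobody complex, with no evidence that the nanobody disrupts or aggregates p62. Pool the fractions of the earlier peak that contain both proteins, leaving out the free nanobody, concentrate as needed, and use that material as your bait in the KEAP1 assays.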